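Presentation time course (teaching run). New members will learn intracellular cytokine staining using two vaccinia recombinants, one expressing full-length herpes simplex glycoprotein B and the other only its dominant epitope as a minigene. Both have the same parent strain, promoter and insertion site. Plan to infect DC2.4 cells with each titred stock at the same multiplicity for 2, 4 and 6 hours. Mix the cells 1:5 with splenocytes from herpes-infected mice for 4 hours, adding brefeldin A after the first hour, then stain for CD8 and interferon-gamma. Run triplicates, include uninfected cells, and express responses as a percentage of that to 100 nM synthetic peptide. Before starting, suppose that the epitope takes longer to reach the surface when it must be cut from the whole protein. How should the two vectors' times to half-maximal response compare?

The minigene vector should reach its half-maximal response sooner. Its product needs little or no cleavage before transport into the endoplasmic reticulum and loading onto MHC class I, whereas glycoprotein B must first be degraded. Matching the strain, promoter, insertion site and multiplicity makes the comparison fair.

The cells keep presenting new peptide during the hour before brefeldin A blocks export, so the effective times are roughly 3, 5 and 7 hours. Both vectors share that offset, and it leaves their order unchanged. If the minigene response is already near its plateau at the first point, record its half-maximal time as less than 2 hours of infection before mixing.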